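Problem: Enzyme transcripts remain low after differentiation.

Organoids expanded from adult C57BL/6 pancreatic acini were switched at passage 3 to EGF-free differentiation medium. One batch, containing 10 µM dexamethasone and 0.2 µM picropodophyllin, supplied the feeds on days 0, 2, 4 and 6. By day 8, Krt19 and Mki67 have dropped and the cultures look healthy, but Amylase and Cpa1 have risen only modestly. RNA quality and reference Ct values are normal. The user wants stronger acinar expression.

The feeds on days 4 and 6 still contained dexamethasone and picropodophyllin. Both help launch the acinar program, then restrain it. Beyond day 4, dexamethasone depresses Amylase and Cpa1, and picropodophyllin depresses at least Amylase. Ductal and proliferation markers decline whether or not the drugs are removed, so they give no warning.

Remedy: Split the base into two bottles. Add both drugs at the present concentrations to the first, and use it on days 0 and 2. On day 4, aspirate all the medium and feed from the second bottle, which contains neither. Repeat on day 6 and collect on day 8. Avoid half changes, which leave drug behind.

Verification: Run the revised schedule beside the old one and base alone, taking RNA on days 0, 4 and 8. Look for a steep climb in Amylase and Cpa1 after withdrawal. If it is missing, check day 4 Fkbp5, Tsc22d3 and Sgk1 to confirm that the steroid acted. Expect partial recovery, and repeat across mice, because the size of the gain is not well established.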